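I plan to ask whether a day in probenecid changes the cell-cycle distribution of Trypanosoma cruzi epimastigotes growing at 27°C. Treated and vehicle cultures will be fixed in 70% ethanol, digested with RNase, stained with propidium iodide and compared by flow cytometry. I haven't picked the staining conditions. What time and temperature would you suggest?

Fluorescence from RNA is the common concern, and your digestion deals with it.

Comparing dye signals with and without a transport inhibitor does raise another question, which is whether the contrast depends on a rate. If so, a cool incubation can leave the two samples looking alike. Live epimastigotes show little probenecid effect on carboxyfluorescein retention at 27°C and a clear one at 37°C, probably because warm controls export faster.

That requires intact membranes and working pumps while the dye is present. Your cells will have been fixed in ethanol, so they have neither. Their signal reflects DNA content, which was settled at harvest.

Stain in the ordinary way, for about 30 minutes at room temperature in the dark, with equal cell numbers and dye concentration. Acquire on a linear scale, exclude doublets, and compare the G1, S and G2/M fractions.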